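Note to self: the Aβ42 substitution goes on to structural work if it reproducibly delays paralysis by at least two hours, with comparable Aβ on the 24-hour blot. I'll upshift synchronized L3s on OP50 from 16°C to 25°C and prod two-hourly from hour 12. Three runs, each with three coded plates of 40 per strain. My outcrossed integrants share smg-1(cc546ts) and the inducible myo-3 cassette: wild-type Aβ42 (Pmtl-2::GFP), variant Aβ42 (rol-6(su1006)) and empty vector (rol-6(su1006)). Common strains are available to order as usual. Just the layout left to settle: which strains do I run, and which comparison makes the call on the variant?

The three strains share the smg-1 background and the inducible cassette, but the two Aβ strains differ in marker as well as peptide. The variant animals roll, the wild-type Aβ animals do not, and the endpoint is a judgment about movement after prodding.

Suppose the variant paralyzes two hours later. Reduced toxicity would explain that, but so could rol-6(su1006), which twists the cuticle and changes how a weakening animal moves and when it is called paralyzed. Coding the plates cannot remove this difference, since rolling is visible, and three runs would simply reproduce it. Comparable Aβ on the blot argues against lower expression but says nothing about the marker. Outcrossing reduces the risk from unlinked mutations, and synchronization limits differences in stage at induction.

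Suppose there is no delay. The substitution might be inert, or rollers might be scored as paralyzed earlier, concealing real protection. The direction and size of any marker effect are unknown, so neither outcome can be read cleanly against the GFP strain. The empty-vector roller cannot supply a correction, because it should barely paralyze at all. It shows whether the marker and upshift cause paralysis by themselves, but not how rolling shifts the timing of paralysis caused by Aβ.

What is missing is wild-type Aβ42 with the same marker. The standard strain CL4176 carries inducible myo-3-driven Aβ42 with rol-6(su1006) in smg-1(cc546ts), so filling the gap takes only an order. Its integrated array may express at a different level, but the planned blot already tests that, and a mismatch would mean the criterion had not been met.

Order CL4176 and run it alongside the variant and the empty-vector roller, keeping the three runs of three coded plates of 40 per strain. The GFP-marked strain can be left out. Make the call on the variant against CL4176, advancing the substitution if it reproducibly delays paralysis by at least two hours and those two strains show comparable Aβ at 24 hours.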